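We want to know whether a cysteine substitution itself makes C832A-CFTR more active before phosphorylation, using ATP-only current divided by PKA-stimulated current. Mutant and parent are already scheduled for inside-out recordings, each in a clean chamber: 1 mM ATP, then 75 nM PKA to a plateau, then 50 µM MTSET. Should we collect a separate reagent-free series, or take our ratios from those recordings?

An engineered background is meeting a treatment, and such backgrounds can add effects of their own. In Vibrio, a deletion made just to stop clumping can make a regulator look like a meaningful repressor, possibly through stress or feedback.

Likewise, MTSET can double or triple C832A's current, and MTSES can irreversibly inhibit it, probably through native cysteines. A lasting threefold rise therefore says nothing about an added cysteine. Reports are mixed, so check the parent whenever you interpret such responses.

To bias your ratio, however, the reagent would have to arrive before one of its two measurements. Yours comes after both. It may well stimulate the channels, but it cannot change currents already recorded.

Use the scheduled recordings. Divide the leak-subtracted ATP-only current by the PKA plateau just before MTSET, and compare mutant with parent as usual.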